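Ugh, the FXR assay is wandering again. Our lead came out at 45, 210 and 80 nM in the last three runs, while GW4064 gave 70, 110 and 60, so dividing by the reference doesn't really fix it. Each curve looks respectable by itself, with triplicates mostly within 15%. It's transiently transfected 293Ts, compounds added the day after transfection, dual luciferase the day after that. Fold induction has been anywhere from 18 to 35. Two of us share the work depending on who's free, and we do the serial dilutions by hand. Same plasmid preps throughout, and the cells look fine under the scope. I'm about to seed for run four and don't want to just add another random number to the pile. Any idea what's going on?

I'd suspect handling of the lead first. GW4064 moves in the same direction but less than twofold, which is ordinary for transient transfections, while your lead moves nearly fivefold. Check who ran the 210 nM plate, and with which aliquot, serum and incubation time.

- Dilution differences are likeliest, because carryover, sticking or precipitation can shift a curve while triplicates from one series stay tight. Dilute in DMSO, change tips every step, and add to medium just before dosing.
- The stock may be incompletely dissolved or deteriorating. Make a fresh one and freeze single-use aliquots.
- Serum binding or FXR expression may vary, with expression mattering especially if the compounds differ in efficacy. Fix the charcoal-stripped serum lot, cell density and timings, and transfect in bulk before plating.

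For run four, have both of you independently dilute the old and fresh lead stocks, plus GW4064, onto one transfected pool. A difference between people points to technique, and one between stocks points to the material. If everything agrees but later runs drift, freeze a large transfected batch as assay-ready cells. If the 210 nM plate was read hours earlier than the others, compare curves at your shortest and longest incubations, since a slower lead could still be gaining apparent potency after GW4064 has settled.

Also refit the old runs using firefly alone, since falling Renilla or a poorly defined top plateau can move an EC50. Meanwhile, quote the geometric mean of about 90 nM with its range.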